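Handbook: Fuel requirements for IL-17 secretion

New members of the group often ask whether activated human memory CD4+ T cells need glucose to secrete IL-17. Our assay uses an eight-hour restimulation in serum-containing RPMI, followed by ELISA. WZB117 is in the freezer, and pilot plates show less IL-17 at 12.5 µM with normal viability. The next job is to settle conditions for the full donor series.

Viability alone cannot justify a dose. WZB117 can slow respiration from 1 µM but needs around 100 µM to shut down glycolysis.

1. Read baseline oxygen consumption (OCR) and acidification (ECAR) with glutamine but without glucose, so respiration is independent of glucose import.
2. Follow separate wells for 25 minutes with vehicle or 1, 5, 12.5, 25, 50 or 100 µM inhibitor. This is the crucial reading, because an OCR decline now suggests off-target action.
3. Add glucose to 1 g/L to start glycolysis, then 2-deoxyglucose to 4.5 g/L to confirm the signal's source.
4. Score inhibition as one minus the drug-to-vehicle ratio of glucose-driven ECAR rises. Score respiration as pre-glucose OCR/baseline OCR, divided by vehicle's ratio to correct for drift.
5. Approve only strong inhibition with vehicle-like respiration and viability across donors. Repeat for eight hours in assay medium, since potency may shift.
6. If nothing passes, as is likely, use glucose withdrawal and add-back, because the drug cannot separate the pathways.

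These approximate thresholds have limited support and may not hold in every lab, so confirm them on your own plates.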